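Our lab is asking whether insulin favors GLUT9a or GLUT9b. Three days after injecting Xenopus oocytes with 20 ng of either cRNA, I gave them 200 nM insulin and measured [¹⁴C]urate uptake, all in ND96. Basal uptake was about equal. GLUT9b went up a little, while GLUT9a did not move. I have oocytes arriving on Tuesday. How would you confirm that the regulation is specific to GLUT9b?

Use Tuesday's batch to compare buffers, because your ranking may flip. With only the endogenous receptor present, the potassium in ND96 is enough to hide a roughly threefold stimulation of GLUT9a.

Let expression proceed as before, then split the oocytes. Keep half in ND96 and wash half into a version with no KCl and 98 mM NaCl. In the assigned buffer, pretreat for 30 minutes with vehicle or insulin from 50 nM to 1 μM, then measure uptake for an hour at 25°C, shortening this if it is not linear. Match every condition with water-injected cells. Blot for phospho-Akt, and test 50 μM LY294002 with and without insulin, since it should nearly eliminate stimulation but also lowers basal uptake.

From background-corrected basal (B) and stimulated (S) values, present S − B next to S/B. Without potassium, expect GLUT9b's baseline to be two to three times GLUT9a's, so GLUT9a can lead in fold change while both gain similar amounts of urate. Label each comparison with its buffer, as this unphysiological medium cannot tell you which isoform responds more in the kidney.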